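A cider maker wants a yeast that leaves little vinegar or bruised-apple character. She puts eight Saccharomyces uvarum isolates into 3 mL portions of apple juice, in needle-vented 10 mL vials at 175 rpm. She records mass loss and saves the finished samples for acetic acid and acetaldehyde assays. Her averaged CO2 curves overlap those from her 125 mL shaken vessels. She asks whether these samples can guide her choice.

**1. Only 3 mL is being shaken in each vial. Why does that matter?**

With wine yeast, this weakens replicate agreement and lifts both compounds far above wine levels. Shaking 5 mL usually lowers acetic acid instead.

**2. Do the overlapping curves validate her samples?**

No. Average gas release can match while end products are distorted.

**3. What should she do?**

She should try 5 mL unshaken, the most repeatable tested choice for wine. Reports are mixed and her species and juice differ, so she should pilot all three conditions with four isolates and six replicates, comparing scatter and concentrations.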